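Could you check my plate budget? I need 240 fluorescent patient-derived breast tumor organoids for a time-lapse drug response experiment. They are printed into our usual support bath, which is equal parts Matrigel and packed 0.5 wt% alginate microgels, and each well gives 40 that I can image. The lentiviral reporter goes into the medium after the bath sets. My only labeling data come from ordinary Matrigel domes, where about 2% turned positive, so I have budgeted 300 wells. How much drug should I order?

Base your order on about eight wells plus a pilot and controls. Your dome figure does not transfer to this bath. Although Matrigel fills the gaps between the microgels, the mixture largely loses its barrier to lentivirus, and you can provisionally expect 80–90% positive organoids. Published pore sizes for bulk alginate would mislead you too.

The number of wells equals organoids needed divided by the product of imageable organoids per well and positive fraction. Here, 240/(40 × 0.8) is 7.5, which rounds up to eight. Increase that if your design needs more independent wells per treatment.

Before ordering, print a few wells at one shallow depth and vary vector dose and exposure. Include pure Matrigel, suspension-transduced and vector-free controls. Count after a few days and put your own fraction into the formula, since the planning value rests on one organoid type and one reporter.

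Also count labeled cells within each organoid. If your drug readout requires every cell to fluoresce, transduce in suspension and select before printing.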